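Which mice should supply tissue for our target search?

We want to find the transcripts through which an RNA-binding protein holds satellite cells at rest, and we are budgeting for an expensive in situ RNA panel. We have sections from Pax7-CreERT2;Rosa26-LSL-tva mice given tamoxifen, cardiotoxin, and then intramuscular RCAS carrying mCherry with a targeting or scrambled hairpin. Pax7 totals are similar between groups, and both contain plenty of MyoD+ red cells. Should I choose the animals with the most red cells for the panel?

I would make a new, uninjured cohort before buying the panel. Cardiotoxin activated cells in both groups, so your sections would reveal differences during regeneration. To find what maintains rest, you need controls that are still resting.

People add injury because RCAS favors dividing cells. However, concentrated virus given repeatedly into the bloodstream can transduce enough satellite cells without it. The evidence is slim and not every lab gets the same result, so test it in your colony.

1. Run a small pilot of the schedule below, and count the proportion of all Pax7+ cells that turn red. There is no established titer, so this determines your dose, your section count, and whether the panel is affordable.
2. Include injected TVA-negative animals for background. Give EdU during dosing to see whether the virus selects dividing cells, which could be resting again by harvest.
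3. Concentrate your targeting and scrambled RCASBP(A) stocks separately, each with U6-driven hairpin and CMV-driven mCherry.
4. Three days after tamoxifen, start three consecutive daily tail-vein injections. Do nothing to the muscle.
5. Check some mice at 72 hours. An absence of red fibers then supports attributing later ones to fusion.
6. Take the others three weeks after their last injection. Fix at once, and image mCherry and laminin with Pax7 or MyoD.
7. For each animal, score the Pax7+ and MyoD+ fractions of red single cells. Across whole cross-sections, divide red fibers by red single cells to capture fusion while partly correcting for infection differences. Pax7 totals can miss activation entirely.

Order the panel if control cells are over 95% Pax7+ and under 5% MyoD+, and knockdown raises MyoD and the fiber ratio. Occasional red control fibers are normal, whereas abundant control MyoD suggests unintended activation. Then compare transcripts within red single cells only. These may be a subpopulation, and extending your targets to every satellite cell calls for a conditional knockout.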